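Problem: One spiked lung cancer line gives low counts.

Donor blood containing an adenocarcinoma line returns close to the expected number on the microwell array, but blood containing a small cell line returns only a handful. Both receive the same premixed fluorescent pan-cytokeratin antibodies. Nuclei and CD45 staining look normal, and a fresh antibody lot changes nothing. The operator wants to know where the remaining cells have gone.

Likely cause: They may still be in the wells. With scant cytokeratin, even a broad mix of direct conjugates can leave around 90% below threshold.

Remedy: Amplify with a secondary antibody. Incubate fixed, permeabilised cells for 30 minutes with unlabelled IgG1 clones AE1, AE3 and CK3-6H5, beginning at 5 µg/mL. After three washes, incubate for 20 minutes with IgG1-specific Alexa Fluor 488 anti-mouse (10 µg/mL), DAPI (0.5 µg/mL) and CD45-PE 5B1 (about 1:11). Wash three times and image. Both incubations use room-temperature PBS with Fc block, 1% BSA and 0.05% Tween 20. Clone 5B1 matters because it is IgG2a, and any IgG1 CD45 antibody would pick up the green secondary.

Check: Reset thresholds using the problem line, unspiked cells and a primary-omission control. Stain matched aliquots the old and new ways, counting cells beforehand. A higher count with amplification implicates dimness. A deficit before staining indicates physical loss, which is plausible because dielectrophoresis holds small cells less firmly. Cells devoid of cytokeratin will remain undetected.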